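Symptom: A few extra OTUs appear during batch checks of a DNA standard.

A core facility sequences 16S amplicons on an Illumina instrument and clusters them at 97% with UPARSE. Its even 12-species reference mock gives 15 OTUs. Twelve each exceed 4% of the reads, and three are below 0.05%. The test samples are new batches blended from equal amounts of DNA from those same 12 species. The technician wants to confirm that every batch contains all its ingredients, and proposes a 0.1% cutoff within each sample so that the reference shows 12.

Action: Use the proposed cutoff.

Tuning a threshold to an even mock causes trouble when that threshold is then applied to natural material, such as soil or faeces. Those communities have many real members at low abundance, which are discarded along with the errors. Here, every test sample is an equal blend of the reference's own 12 species. There are no rare members to protect, and the reference is a fair model of what filtering will do to each batch.

Divide each OTU's count by its sample's total reads, and set entries below 0.001 to zero. Match the 12 OTUs remaining in the reference to the known sequences, since a correct count alone does not establish identity. Then look for the same 12 in each batch. The weakest reference member sits about forty times above the threshold, which leaves ample room for ordinary variation in amplification.

Record batches with all 12 as complete. If an ingredient is missing, inspect its unfiltered count and the blending record. Three faint extras give no reason to change pipeline.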